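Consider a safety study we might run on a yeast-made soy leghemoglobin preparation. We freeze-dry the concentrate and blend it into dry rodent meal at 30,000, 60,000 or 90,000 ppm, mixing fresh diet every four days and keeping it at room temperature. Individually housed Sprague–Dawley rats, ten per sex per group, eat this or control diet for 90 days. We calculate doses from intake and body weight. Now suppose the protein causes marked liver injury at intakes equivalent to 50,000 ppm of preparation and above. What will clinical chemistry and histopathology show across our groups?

The stated threshold falls between the low and middle dietary levels, so the outcome depends on whether the rats actually receive the intended exposure.

One concern is loss of protein while the diet stands at room temperature. The middle group would fall below the threshold if average losses exceeded about 17%, and the high group if they exceeded about 44%. A freeze-dried protein in dry meal has little water available for proteolysis or microbial growth, and each batch is at most four days old. Some heme oxidation may occur, but that does not remove the protein. Losses of the necessary size are unlikely, and routine diet analysis on days zero and four would document stability.

Poor palatability could also reduce exposure. However, the middle group would need a sustained fall of roughly a sixth in food intake per kilogram, whereas rats usually adapt quickly to a protein preparation at these levels. Individual intake and weight records would reveal any shortfall.

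The expected result is therefore marked liver injury in the 60,000 and 90,000 ppm groups, probably more severe at the higher level. If the injury is hepatocellular, ALT, AST and sorbitol dehydrogenase should rise, with degeneration or necrosis on histopathology; a biliary component would add raised bilirubin, ALP or GGT. Controls should show only background findings, and the 30,000 ppm group should lack marked injury, although milder changes are possible. If that group is free of adverse findings, its calculated intake is the no-observed-adverse-effect level.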